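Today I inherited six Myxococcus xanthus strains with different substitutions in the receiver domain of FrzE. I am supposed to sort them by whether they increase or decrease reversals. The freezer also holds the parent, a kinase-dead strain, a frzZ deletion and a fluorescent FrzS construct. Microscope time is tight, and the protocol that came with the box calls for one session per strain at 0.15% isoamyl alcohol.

I should spend the microscope time on dose series, even if I get through fewer alleles. This domain is inhibitory, and disabling it raises reversals at low stimulus but can almost abolish them at high stimulus. The inherited protocol could make me file my strongest brake mutants with the kinase-dead strain.

I will start with 0, 0.03, 0.06, 0.075, 0.09 and 0.15%, including the parent and kinase-dead control, and go higher if our parent has not leveled off. I need to find our own crossover and classify alleles from both sides, without imposing a saturating curve.

Any allele whose reversals collapse then gets combined with the frzZ deletion. Removing that amplifier should restore high-dose reversals to roughly the frzZ single-mutant level if the trouble is excess signal. It should not rescue a shortage. Pairing the allele with hyperactive FrzCD, without alcohol, will address toxicity.

For scoring, I will image every 15 seconds for at least 10 minutes per cell and divide FrzS-confirmed reversals by tracked time. I will report over-signaling as an inference, since its mechanism is unknown.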